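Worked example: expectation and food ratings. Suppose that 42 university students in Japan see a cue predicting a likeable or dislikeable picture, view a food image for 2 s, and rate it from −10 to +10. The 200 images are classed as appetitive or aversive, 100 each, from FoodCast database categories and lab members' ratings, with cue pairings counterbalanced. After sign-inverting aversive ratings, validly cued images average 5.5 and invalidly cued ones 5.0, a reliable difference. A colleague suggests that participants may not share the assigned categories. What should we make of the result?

Your colleague is surely right that some students will dislike a nominally appetitive food or enjoy a nominally aversive one, especially if the database categories reflect another cuisine. For those images, a cue labelled valid would actually conflict with the person's taste. The question is whether that could produce your difference.

The averages suggest that disagreement is limited. After sign inversion, ratings that contradict the assigned category count as negative, so arbitrary categories would give a mean near zero. Means of 5.0 and 5.5 on a scale ending at 10 show broad agreement. Counterbalancing also puts the disputed images into both cue conditions equally, so their baseline ratings lower both means without opening a gap between them.

It helps to undo the inversion. For appetitive images, your contrast is the rating after a likeable cue minus the rating after a dislikeable cue. For aversive images, inverting the sign and swapping which cue is valid gives exactly the same subtraction. The result therefore says that the same pictures are rated, on average, half a point higher after a likeable cue than after a dislikeable one. That holds whether or not a participant agrees with a picture's label. If the effect depends on a true match between expectation and personal taste, occasional mismatches would most likely dilute it.

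I would take the result as it stands: ratings shift modestly but reliably towards the cued expectation, by about 0.5 points, and disagreement over categories does not explain that away. You can show your colleague the raw ratings by cue within each category, along with the proportion falling on the expected side of zero. I would avoid reclassifying images using those same ratings, since the cues have already influenced them.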